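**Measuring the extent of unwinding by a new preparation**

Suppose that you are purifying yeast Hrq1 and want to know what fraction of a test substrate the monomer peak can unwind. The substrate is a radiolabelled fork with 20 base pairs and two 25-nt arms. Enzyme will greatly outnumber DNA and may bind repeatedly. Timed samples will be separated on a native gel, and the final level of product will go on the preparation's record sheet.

The final level depends strongly on which reagent Hrq1 encounters first. Convention has the helicase bind DNA before ATP starts the reaction. Treated this way, monomeric Hrq1 opens only about a third of such forks, whereas the same protein preincubated with ATP opens about two thirds. The conventional assay alone thus invites a mistaken diagnosis of poor protein or rapid reannealing. The cause of the difference is unsettled, but the procedure does not depend on knowing it.

Divide one enzyme dilution between two tubes of buffer containing MgCl2. Add ATP to the first and fork to the second, and keep both at 37 °C for 5 min. Start each with the missing component, bringing both to 100 nM Hrq1, 2 mM ATP, 10 mM MgCl2 and 2 nM fork. Follow them until product stops accumulating, expecting some duplex to survive in each.

Should the first tube do no better, stay with convention and examine reannealing, enzyme inactivity and ATP supply. When it does better, enter its plateau on the record sheet as the preparation's yield, marked "ATP first, started with DNA."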